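"This guide doesn't cut," you might say, on seeing almost no editing of a plasmid injected into zebrafish embryos with Cas9. Yet the guide may be fine. DNA from whole embryos includes plasmid stranded in the cytoplasm, which probably escapes editing and swamps the edited copies from nuclei. A measurement of the whole can conceal a large effect in one part.

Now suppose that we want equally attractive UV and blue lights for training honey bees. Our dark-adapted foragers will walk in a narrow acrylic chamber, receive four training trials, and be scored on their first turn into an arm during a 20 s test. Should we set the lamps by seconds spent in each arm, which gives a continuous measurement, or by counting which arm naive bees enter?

Seconds in an arm are a mixture too, of choosing and remaining, and a mixture can hide a bias in either. Total time is our whole embryo, and the first turn is our nuclear fraction. Here, though, the other component actively opposes it. Bees stay longer in UV, which is probably why we would dim it so far to equalise time. About two thirds would then enter blue first, and we might credit our training.

Take the second option, because equal time does not give equal first choices. Test several ratios in 20 s trials, fit the fraction entering UV first against log ratio, and confirm the 0.5 point with fresh bees. This approach is untested and should leave extra time in UV, so plot occupancy second by second as well. If both measures won't balance together, compare trained bees with equally exposed controls instead of assuming 50:50.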